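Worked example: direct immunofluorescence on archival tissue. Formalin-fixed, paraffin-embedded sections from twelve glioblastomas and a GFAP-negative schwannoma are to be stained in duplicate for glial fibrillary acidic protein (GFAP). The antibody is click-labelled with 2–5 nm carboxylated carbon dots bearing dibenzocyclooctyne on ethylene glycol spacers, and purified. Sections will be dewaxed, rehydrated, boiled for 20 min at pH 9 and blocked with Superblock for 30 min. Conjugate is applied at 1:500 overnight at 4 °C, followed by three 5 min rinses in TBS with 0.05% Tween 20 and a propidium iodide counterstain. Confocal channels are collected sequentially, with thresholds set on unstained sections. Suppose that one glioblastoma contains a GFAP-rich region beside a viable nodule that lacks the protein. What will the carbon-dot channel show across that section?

Heating at pH 9 exposes epitopes masked by formalin, and the antibody then carries its dots to GFAP filaments. Could the dots stick to the nodule anyway? That would require binding strong enough to survive blocking and detergent rinses, which is unlikely for a dilute, purified conjugate with hydrophilic, negatively charged dots. Sequential collection also limits spillover from propidium iodide.

The carbon-dot channel will therefore show bright, fibrillar staining of cytoplasm and processes in the GFAP-rich region, falling to near background in the nodule, much like the schwannoma. Any entrapped astrocytes may appear as isolated bright cells. The nodule's nuclei will remain visible in the propidium iodide channel, showing that the dark area contains tissue.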